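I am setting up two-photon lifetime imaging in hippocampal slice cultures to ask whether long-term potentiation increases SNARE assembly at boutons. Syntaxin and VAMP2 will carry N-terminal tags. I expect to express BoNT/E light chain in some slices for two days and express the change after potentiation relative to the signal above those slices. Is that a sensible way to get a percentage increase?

Base the percentage on donor-only boutons, imaged at a similar depth. In dissociated cortical neurons, BoNT/E leaves boutons about 12–16% bound even though shaft FRET disappears. Whether slices behave that way has not been established. If they do, your subtraction would make the starting value too small and inflate the increase.

You can find out with three sets of slices: donor-only, both tags, and both tags plus one to two days of light chain. Match acceptor expression in the last two.

Look at untreated shafts first, because they can already be low in slice cultures. If so, confirm cleavage by immunostaining for loss of SNAP-25. If they have clear FRET, treatment should bring them down to donor-only, and failure to do so means cleavage needs attention.

Next, compare treated boutons with donor-only ones. Agreement means there is no measurable remainder. A clear excess should be reported as toxin-resistant FRET, which is no demonstration of primed vesicles or binary complexes.

For your potentiation result, use 100 × (after − before) ÷ (before − donor-only).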